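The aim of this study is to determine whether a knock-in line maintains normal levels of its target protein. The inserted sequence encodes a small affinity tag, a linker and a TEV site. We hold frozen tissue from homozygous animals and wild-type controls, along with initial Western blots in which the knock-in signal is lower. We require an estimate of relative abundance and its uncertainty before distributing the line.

Abundance will be judged from samples whose tag has been cleaved off. Even small tags can spread or split a band and make normal levels appear significantly reduced. Equal loading, an epitope far from the tag and larger measurement boxes cannot establish equal detection.

1. We will select an antibody recognizing the part of the protein that remains after cleavage.
2. Tissue will be lysed without SDS, heat or cysteine-alkylating inhibitors, since these inactivate TEV.
3. Every lysate from both genotypes will be divided into protease and mock aliquots and incubated under the same conditions.
4. A pilot will use one part TEV to fifty parts protein by mass, at pH 8 with 1 mM DTT, for an hour at 30°C. We will add enzyme or time until the protein has no tag signal and migrates as a single band near the wild-type position.
5. Samples will then be denatured and the four conditions run together. The entire band region, including any smear, will be quantified and normalized to loading.
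6. We will compute R = mean knock-in signal / mean wild-type signal separately for mock and cleaved samples, each with a confidence interval across animals.
7. We will verify that protease does not alter wild-type signal, and independently assess abundance by immunostaining sections and permeabilized cells for the native protein.

The cleaved R will be the reported estimate. If cleavage raises R to about one, we will attribute the initial deficit to detection. If R remains low despite complete digestion, a true reduction is likely, as some tags do lower expression. Until then, reports will state that blot signal is reduced and abundance is unresolved.

This approach rests on evidence from one tagged protein, with the mechanism unknown, so no general correction factor will be applied. Should our tag resist cleavage, conclusions will depend on the independent measurements.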